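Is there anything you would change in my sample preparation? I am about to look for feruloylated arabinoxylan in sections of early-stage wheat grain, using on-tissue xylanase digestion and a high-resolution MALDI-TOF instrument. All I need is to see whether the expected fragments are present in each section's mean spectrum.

Yes, include acetylxylan esterase. In young wheat, for one cultivar anyway, it gives weak peaks matching feruloylated fragments at m/z 745 and 877, which cannot be picked out after xylanase alone. Your instrument may separate the overlapping isotopes of acetylated fragments, but the esterase might also be producing the ions you want, so resolution is no grounds for skipping it. Prepare paired sections with and without it, adding enough to remove the 42 Da acetyl ladders. Provided both peaks remain above noise, make the two-enzyme digest your routine.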